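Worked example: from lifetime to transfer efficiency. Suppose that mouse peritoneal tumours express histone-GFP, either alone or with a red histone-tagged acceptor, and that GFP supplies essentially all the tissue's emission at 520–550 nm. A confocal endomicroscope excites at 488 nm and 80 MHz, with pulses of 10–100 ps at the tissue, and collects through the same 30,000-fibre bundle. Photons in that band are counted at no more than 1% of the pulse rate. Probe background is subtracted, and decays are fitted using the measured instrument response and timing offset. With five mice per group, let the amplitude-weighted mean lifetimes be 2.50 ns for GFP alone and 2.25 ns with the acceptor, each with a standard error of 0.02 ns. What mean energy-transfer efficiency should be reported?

Amplitude-weighted lifetimes are proportional to the light emitted per excited donor, so they are the appropriate averages for calculating efficiency. Photon pile-up could shorten the fitted decays, but counting at 1% of the pulse rate makes that negligible. Probe background and instrument timing are already accounted for.

The efficiency is E = 1 − τ(with acceptor)/τ(alone) = 1 − 2.25/2.50 = 0.10.

For independent groups, its standard error is 0.90 × √[(0.02/2.25)² + (0.02/2.50)²] ≈ 0.011.

Averaged over all GFP donors, including those with no nearby acceptor, the transfer efficiency to report is 10% ± 1.1 percentage points (standard error, five mice per group).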